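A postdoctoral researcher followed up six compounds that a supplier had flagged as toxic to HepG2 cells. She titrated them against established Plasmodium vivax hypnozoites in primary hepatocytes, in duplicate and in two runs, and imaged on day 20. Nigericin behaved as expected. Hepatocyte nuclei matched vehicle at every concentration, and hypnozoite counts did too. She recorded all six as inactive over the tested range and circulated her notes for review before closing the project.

Her conclusion is sound. The question worth asking about an unchanged hypnozoite count is whether the host cells were fit to clear damaged parasites. At doses that injure hepatocytes, clearance often fails and parasites remain countable, so an active compound can pass for an inactive one. Had her wells lost roughly 20% or more of their nuclei, we would have treated them as unresolved and looked for activity at lower concentrations.

Her hepatocyte nuclei, however, were preserved throughout both titrations. The supplier's warning does not override that observation, because HepG2 results predict toxicity in these primary cultures poorly. The relevant cells are the ones that housed the parasites. Reading on day 20 also allowed time for slowly cleared parasites to disappear.

She should finish in the usual way, calculating inhibition as 100 × (vehicle − test)/(vehicle − nigericin) and retaining every concentration in the plots. For each compound, she can report both the parasite EC50 and the concentration causing 20% nuclei loss as greater than the highest dose tested. No additional dilutions are needed, and the project can close.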